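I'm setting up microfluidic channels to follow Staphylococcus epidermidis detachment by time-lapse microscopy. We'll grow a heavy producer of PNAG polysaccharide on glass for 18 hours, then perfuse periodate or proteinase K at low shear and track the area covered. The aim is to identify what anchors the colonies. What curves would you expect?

Your camera will register cells leaving, which is a step removed from the reaction you are causing. When a reagent changes a polymer's building blocks without disconnecting them, the reaction can proceed while the trace stays level.

Periodate opens the rings in PNAG, and the chain needs additional hydrolysis to break. In static wells, even heavy producers sometimes remain attached, probably on that account, though other labs get removal throughout. Whether it happens under flow is something to test. Your periodate curve may drop, but it could also stay flat beside a falling protease curve, tempting you to credit protein with all the anchoring.

A flat periodate trace cannot show that the colonies do without PNAG, even if the same solution clears another strain. Give one channel dispersin B, an enzyme that severs PNAG, and another its buffer at the same flow rate. The plate dose, 20 µg/ml for 30 minutes at 30°C, is a reasonable start. Loss of coverage there indicates PNAG dependence regardless of periodate, and loss with proteinase K as well indicates a mixed matrix.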